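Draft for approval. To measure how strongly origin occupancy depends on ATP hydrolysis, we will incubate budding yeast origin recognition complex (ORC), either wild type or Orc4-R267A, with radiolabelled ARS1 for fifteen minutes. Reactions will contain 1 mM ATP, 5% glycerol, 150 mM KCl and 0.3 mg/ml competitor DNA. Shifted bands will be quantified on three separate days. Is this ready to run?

Comments. The control is defined by what it was built to lack, and nothing tests what it ought to retain. Disabling part of an interconnected system often harms something else, and the combined loss gets booked to one cause. Modellers meet this when they shuffle a neural network's learned connections. Performance collapses, probably because activity also becomes unstable, and learned wiring looks more important than it is.

Your equivalent of the shuffle is R267A, and the additional casualty is ATP-stimulated DNA binding. Expect roughly 15% of wild-type binding, which you would misread as a strong requirement for hydrolysis.

The mutant's reputation for normal binding rests on footprinting at 50 mM KCl and 0.08 mg/ml competitor. In gel shifts like yours, it loses the sevenfold boost that ATP gives wild type. Revise the draft before running it.

1. Use wild type with ATPγS as the hydrolysis-suppressed sample. It binds about as well as with ATP.
2. Add nucleotide-free reactions, treated with apyrase before ORC goes in.
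3. Calculate shifted/(shifted + free) from the single-ORC band, and normalise to wild type with ATP on the same gel.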